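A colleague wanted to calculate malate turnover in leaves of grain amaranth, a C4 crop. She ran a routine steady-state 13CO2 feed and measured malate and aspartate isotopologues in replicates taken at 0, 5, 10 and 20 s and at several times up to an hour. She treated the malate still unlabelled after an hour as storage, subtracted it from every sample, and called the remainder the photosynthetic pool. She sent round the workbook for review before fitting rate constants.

The subtraction needs revisiting. It removes inert malate but retains any that labels slowly outside the C4 cycle. Her pool is thus an upper bound, and its turnover could look too slow.

She should size it against aspartate, which also forms from oxaloacetate and is normally almost all active. Provided unlabelled aspartate (m0) falls towards zero in one phase, she can regress malate m0 (%) on aspartate m0 (%) over the individual samples up to 20 s. For intercept a, the active share is (100 − a)%.

With total malate T, she should then subtract T × a/100 from each m0 amount, leave the labelled amounts alone, and recompute percentages. Corrected m0 should be near zero at about two minutes. Negative values afterwards are expected and should stay out of the kinetic fits.

This correction assumes similar labelling rates for active malate and aspartate, so their early agreement cannot count as a finding. It has been used in grasses, and results from different labs conflict. She should therefore compare it with her original estimate to learn whether the difference is large or negligible in amaranth.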